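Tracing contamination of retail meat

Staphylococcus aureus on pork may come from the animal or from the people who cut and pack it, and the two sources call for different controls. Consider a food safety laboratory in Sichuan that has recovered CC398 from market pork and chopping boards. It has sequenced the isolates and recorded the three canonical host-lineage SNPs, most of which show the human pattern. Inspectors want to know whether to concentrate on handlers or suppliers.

A human SNP pattern excludes only the classic livestock lineage of Europe and North America. A second animal-adapted lineage occurs in China, includes pig MRSA, and shares the human pattern. Taken literally, the typing could therefore blame handlers for bacteria that arrived with the carcass.

Attribution begins with a recombination-masked core-genome phylogeny. Alongside the food isolates, it must contain genomes from Chinese animals, including methicillin-susceptible strains, as well as workers, patients and international references. Meat isolates cannot stand in for animal references, since their source is the very thing in question.

Host, SCCmec and gene content are then mapped onto the branches. Regional livestock ancestry is indicated by supported clustering with Chinese animal isolates together with loss of some or all of the immune evasion genes scn, chp and sak. The farm marker tet(L) adds weight, whereas screening for tet(M) mainly finds the classic lineage. Isolates in human clades generally retain immune evasion genes, and ambiguous placements remain unassigned.

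Animal ancestry justifies sampling incoming carcasses, but does not prove the route, because handlers can carry animal strains. The regional lineage's frequency is poorly known and should be checked in the supplying herds.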